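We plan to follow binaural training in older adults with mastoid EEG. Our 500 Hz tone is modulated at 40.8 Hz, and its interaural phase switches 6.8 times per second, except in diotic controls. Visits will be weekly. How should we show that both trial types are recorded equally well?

The envelope response is the obvious yardstick, but its frequency is a multiple of another rhythm in your stimulus. Signals that coincide on the measured axis get credited to the expected source. Leaves given an incomplete set of beet pigment genes can make gomphrenin I, which passes for betanin because their masses match.

Here the switching response's sixth harmonic could pass for envelope response. Although isolated phase changes suppress the 40 Hz response, periodic switching tends to enlarge the peak, possibly through this overlap, so your controls could look poorly recorded.

Modulate at 81.6 Hz, where the harmonics seem to have faded and the envelope response is a safer check. Interleave controls with equally large phase jumps, identical in both ears, and inspect 74.8 and 88.4 Hz for leftover switching peaks before comparing amplitudes.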